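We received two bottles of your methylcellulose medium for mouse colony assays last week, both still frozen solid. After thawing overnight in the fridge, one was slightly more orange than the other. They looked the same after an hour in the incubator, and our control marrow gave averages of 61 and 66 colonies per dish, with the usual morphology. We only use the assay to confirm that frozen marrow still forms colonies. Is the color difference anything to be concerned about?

No, that isn't a concern, and both bottles are fine to use. The color comes from the phenol red pH indicator, and small differences in dissolved CO2 during frozen shipping and thawing can leave one bottle more orange. They matched once they equilibrated in the incubator, as expected. Averages of 61 and 66 colonies are within ordinary dish-to-dish variation, and with normal morphology they show that both bottles are working.

If you haven't already, shake each bottle well, let the bubbles rise, and dispense single-use aliquots with a syringe and blunt needle. Store them at −20°C to avoid repeated thawing, and carry on with your frozen marrow checks as usual.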